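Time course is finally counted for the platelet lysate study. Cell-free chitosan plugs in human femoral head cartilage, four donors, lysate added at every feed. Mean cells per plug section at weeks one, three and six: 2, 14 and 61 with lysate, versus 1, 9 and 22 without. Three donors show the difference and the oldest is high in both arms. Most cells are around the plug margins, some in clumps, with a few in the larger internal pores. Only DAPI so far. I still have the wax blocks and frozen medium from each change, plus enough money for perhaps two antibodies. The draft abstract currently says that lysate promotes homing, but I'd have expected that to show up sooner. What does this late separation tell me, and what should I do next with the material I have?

My best bet is that lysate expands a few cells after they arrive. Late separation and marginal clumps fit proliferation, although surface erosion in culture may also release cells late and could explain your oldest donor. For now, write "lysate increased colonization in three of four donors."

- Start with your DAPI images, scoring clumps, isolated cells and penetration depth by donor. Larger clumps favor division, while more scattered cells favor arrival.
- The erosion link may not hold everywhere, so check it on H&E sections, scoring articular surface loss blind alongside plug counts. Extra cells with more erosion suggest release rather than homing.
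- Buy Ki-67 and stain all three time points, including adjacent cartilage, with tonsil as a positive control. Week three matters most, since division may have subsided by six.
- Spend the remainder on SOX9, alongside safranin O, to assess cartilage phenotype. Include a no-primary control because chitosan autofluoresces.

Keep the medium frozen for a later transwell assay against unused lysate medium, which would test attraction directly.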